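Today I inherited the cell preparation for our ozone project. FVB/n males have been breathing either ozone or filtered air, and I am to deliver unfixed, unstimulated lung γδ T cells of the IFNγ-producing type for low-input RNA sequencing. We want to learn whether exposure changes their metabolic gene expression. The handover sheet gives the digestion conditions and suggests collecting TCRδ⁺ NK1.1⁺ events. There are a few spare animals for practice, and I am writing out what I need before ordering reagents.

The suggested gate has to change. It assumes the C57BL/6J pattern, in which NK1.1 is brighter on the CD27⁺ cells that lean toward IFNγ. Our strain has it the other way round, with more NK1.1 on CD27⁻ cells that lean toward IL-17. Vγ6⁺ cells are prominent among these and outnumber every other lung γδ subset. I would probably be making libraries largely from them.

CD27 therefore goes at the top of my order, followed by PD-1 and Ly6C. I can skip NKG2D, which points toward CD27⁻ cells in either strain.

1. I will budget about 5,000 total γδ cells per lung, with less than half being CD27⁺, and make independent pools within each exposure group.
2. I will select viable singlet lymphocytes positive for CD45, CD3 and TCRδ, then define CD27 positivity from a fluorescence-minus-one sample.
3. I will take the whole CD27⁺ population and save CD27⁻ cells as an IL-17-biased reference. NK1.1 will only be recorded. Making it a second requirement would shrink an already tiny input and could increase the share of Vγ6⁺ contaminants.
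4. Using the practice animals, plus C57BL/6J mice if I can get them, I will view each marker against CD27. I want very few CD3-bright, PD-1-high events in my product, as they are likely to be Vγ6⁺.
5. I will treat separate portions of kept and discarded cells for three hours with PMA, ionomycin and brefeldin A, then read IFNγ and IL-17A by staining. These portions will not be sequenced.
6. I will consider Ly6C, since Ifng and Tbx21 transcripts cluster in the Ly6c2-expressing part of the CD27⁺ compartment. It becomes a gate only if the purity repays the lost input.

The strain pattern rests on little data, so the practice run matters. I cannot claim that either NK1.1 fraction of CD27⁺ cells secretes more IFNγ, or that CD27⁻ cells never express Ifng. My labels will read "CD27⁺, IFNγ-biased."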